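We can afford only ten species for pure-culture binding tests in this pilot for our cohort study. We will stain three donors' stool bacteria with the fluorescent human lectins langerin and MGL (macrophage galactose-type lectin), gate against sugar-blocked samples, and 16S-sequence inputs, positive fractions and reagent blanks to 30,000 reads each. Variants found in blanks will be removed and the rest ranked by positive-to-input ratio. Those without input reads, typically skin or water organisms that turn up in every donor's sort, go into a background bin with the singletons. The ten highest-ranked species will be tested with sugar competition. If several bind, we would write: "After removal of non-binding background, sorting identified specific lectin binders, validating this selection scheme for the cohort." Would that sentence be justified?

The sentence makes three claims: that the selected species bind specifically, that the discarded material does not bind, and that the scheme is therefore suitable for the cohort.

The first is tested directly. Sugar-blocked gates control for nonspecific staining, and pure cultures with sugar competition would expose organisms that ranked highly through noisy ratios or by sticking to true binders. Several positives would establish that the ranking finds some binders.

The second rests only on the label "background", since nothing in that bin is tested. At 30,000 reads, an organism making up one in 100,000 input sequences has an expected count of 0.3 and is missed about three quarters of the time. Enriched a hundredfold, it would give about 30 reads after sorting. A rare, strong binder would thus produce exactly the pattern being discarded.

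Skin or water origin and recurrence across donors do suggest contamination. However, variants found in the blanks have already been removed, and origin says nothing about binding. These organisms could be passive carry-over from the sorter, or rare cells, whether resident or introduced, that the lectins capture every time. Both lectins occur on immune cells in skin, so recognition of skin bacteria is plausible.

The third claim therefore does not follow. Even ten successes from the top of the list could not show whether the scheme discards its strongest binders, and any such loss would be repeated throughout the cohort.

The sentence would not be justified. The ten tests should be divided between seven top-ranked species and three recurrent, abundant members of the bin, all with sugar competition. Binding among those three would require revising the zero-input rule, while negative results would support excluding those particular organisms. Until then, the supportable wording is: "Sorting identified sugar-inhibitable lectin binders among taxa detected in the input; taxa undetected in the input were not evaluated."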